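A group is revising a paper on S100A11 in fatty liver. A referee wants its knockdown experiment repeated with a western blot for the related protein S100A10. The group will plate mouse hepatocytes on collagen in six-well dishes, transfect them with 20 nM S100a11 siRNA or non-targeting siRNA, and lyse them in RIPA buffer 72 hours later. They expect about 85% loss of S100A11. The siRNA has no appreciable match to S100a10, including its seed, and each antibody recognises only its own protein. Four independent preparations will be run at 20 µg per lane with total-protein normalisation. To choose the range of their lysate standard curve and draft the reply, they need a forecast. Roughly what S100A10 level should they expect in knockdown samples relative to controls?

We should start by asking how removing S100A11 could reach S100A10. The direct routes are closed: the siRNA has no match, even in its seed, and the antibodies don't cross-react, so a fading S100A11 band won't be mistaken for loss of its similarly sized relative.

Could they be linked through a partner? S100A10 depends on annexin A2 for stability and is degraded quickly without it. S100A11 can also bind annexin A2, so we might imagine that losing it frees up sites. But S100A11 binding depends on calcium, whereas S100A10 binds tightly without it, so there is probably little competition to relieve in resting cells. We also have no reason to expect annexin A2 to fall, and family resemblance alone doesn't imply compensation.

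Next we should consider what the culture does. Three days on collagen-coated plastic lets hepatocytes spread and partly dedifferentiate, which may raise annexin A2 and S100A10. Transfection can add stress, and siRNA can compete with endogenous microRNAs for Argonaute. But both arms share the surface, timing and modest 20 nM dose, so these effects should move the baseline rather than the ratio. We would need S100A11 to control that response substantially, and nothing here says it does.

Could the lysis create a difference? RIPA leaves some cytoskeletal material behind, and the annexin A2 complex associates with membranes and actin, but it should be largely extracted, and similarly in both arms. Scraped collagen could add a little to total protein, again about equally. S100A11 itself is too small a share of 20 µg for its loss to disturb normalisation.

So we should expect S100A10 at about 100% of control, with individual preparations perhaps between 80 and 120%, assuming typical blot scatter. We can be fairly confident, although only the experiment can exclude an indirect effect. We'll centre the curve on the control signal, using about 5 to 40 µg of control lysate, and draft the reply for no appreciable change in S100A10, leaving space for the measured ratio and its confidence interval.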